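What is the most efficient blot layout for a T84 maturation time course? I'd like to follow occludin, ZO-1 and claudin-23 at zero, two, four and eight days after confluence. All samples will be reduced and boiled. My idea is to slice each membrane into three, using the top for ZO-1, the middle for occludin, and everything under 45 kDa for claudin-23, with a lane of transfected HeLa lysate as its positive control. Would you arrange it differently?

Give claudin-23 its own uncut membrane. In boiled, reduced T84 lysates it runs at around 130 kDa, so your bottom piece could be blank at every time point while the HeLa control looks perfect at 32 kDa. The reason for that gap hasn't been worked out. Image the whole lane, roughly 15 to 250 kDa, and include two independent shRNA knockdowns with a non-silencing control, all harvested three to four days after confluence. Find the band that fades in both knockdowns, and follow that band through your time course.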